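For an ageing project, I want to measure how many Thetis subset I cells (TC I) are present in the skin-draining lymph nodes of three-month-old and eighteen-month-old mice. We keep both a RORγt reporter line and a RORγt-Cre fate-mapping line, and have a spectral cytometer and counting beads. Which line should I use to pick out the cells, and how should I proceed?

Define candidate TC I as live CD45+, lineage-negative, CXCR6−, MHCII-high, NCAM1+ singlets, without requiring either label. Their RORγt expression is weak enough that a reporter overlooks almost half in two-week-old mesenteric nodes, and most of those escape fate mapping too. Use the reporter line, count the full gate against beads, and list the positive and negative shares separately. That shortfall is not established for adult skin-draining nodes, so apply no correction factor. First validate the gate at both ages by checking AIRE or, better, sequencing sorted reporter-negative cells.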